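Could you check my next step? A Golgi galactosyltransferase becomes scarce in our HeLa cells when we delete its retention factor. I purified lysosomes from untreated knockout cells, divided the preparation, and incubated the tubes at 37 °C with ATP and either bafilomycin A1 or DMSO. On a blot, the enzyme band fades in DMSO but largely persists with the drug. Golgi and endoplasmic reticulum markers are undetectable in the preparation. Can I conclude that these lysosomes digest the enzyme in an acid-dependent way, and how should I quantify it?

Bafilomycin inhibits a proton pump that acidifies the Golgi and endosomes as well as lysosomes. In living cells, prolonged exposure can therefore preserve a Golgi protein by holding it upstream, and a stronger band could mean that either delivery or digestion has stopped.

You added the drug after purifying the lysosomes. The enzyme had already arrived, and your tubes contain no detectable Golgi in which it could stall. The ordinary reading is right: protection indicates digestion that depends on acidification. Go ahead with a standard decay measurement.

1. Divide each fresh preparation equally between drug and vehicle, keeping ATP, buffer and DMSO concentration identical. Take a starting sample from both tubes.

2. Withdraw equal volumes at several times spanning the loss of the band. Denature each entire aliquot immediately in sample buffer. Pelleting the organelles first could make breakage look like digestion.

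3. Blot for the enzyme and a lysosomal membrane marker such as LAMP1, using exposures within the linear range. Confirm the band's identity with material from cells lacking the enzyme.

4. Subtract background and divide the enzyme signal by the marker signal. Calculate the fraction remaining as that ratio at each time divided by the starting ratio.

5. Use a pH-sensitive dye in spare aliquots to confirm that the vehicle sample stays acidic and that the drug raises the luminal pH.

6. Repeat with independent preparations, and plot both decay curves with their variation. Protection may be incomplete because some proteases remain active at higher pH.

If the slower loss is reproducible, report that the enzyme present in knockout lysosomes undergoes acid-dependent digestion. The rate you obtain describes isolated organelles, so do not present it as the enzyme's half-life in cells.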